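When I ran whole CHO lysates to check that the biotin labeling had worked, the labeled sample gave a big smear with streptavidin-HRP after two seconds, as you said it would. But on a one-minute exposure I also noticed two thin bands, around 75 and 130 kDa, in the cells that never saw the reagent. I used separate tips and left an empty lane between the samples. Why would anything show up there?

Those are almost certainly the cells' own biotin-containing enzymes, and nothing has gone wrong. Mammalian cells attach biotin covalently to a few carboxylases as a cofactor, so streptavidin-HRP detects them in any whole lysate. The band near 130 kDa is pyruvate carboxylase, and the one near 75 kDa is the alpha subunits of propionyl-CoA carboxylase and methylcrotonyl-CoA carboxylase, which run close together. A longer exposure may also reveal acetyl-CoA carboxylase at around 265 kDa.

Spillover from the labeled sample would have given a faint copy of the smear. A strong smear at two seconds against two thin bands at a minute means your labeling is far above background, so go ahead with the experiment.

Keep the unlabeled control when you do the pulldown, because these enzymes bind the beads too. They won't normally matter if you blot with an antibody against your target, and in mass spectrometry you can simply flag them as background. If your reagent has a cleavable disulfide, eluting with about 50 mM DTT without SDS or boiling leaves most of them on the beads. With that kind of reagent, keep reducing agent out of any samples destined for streptavidin-HRP, or you will lose the smear and see mainly these same two bands.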